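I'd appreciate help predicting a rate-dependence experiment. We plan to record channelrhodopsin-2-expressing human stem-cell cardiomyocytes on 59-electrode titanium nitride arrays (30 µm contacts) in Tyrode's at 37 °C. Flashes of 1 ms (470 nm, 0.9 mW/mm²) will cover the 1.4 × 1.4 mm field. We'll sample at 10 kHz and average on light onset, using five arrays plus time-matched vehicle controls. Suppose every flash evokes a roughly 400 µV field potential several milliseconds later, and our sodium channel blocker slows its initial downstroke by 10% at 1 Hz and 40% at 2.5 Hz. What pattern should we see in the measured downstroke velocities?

Flashing light onto electrodes can produce a photoelectric transient, and averaging on light onset would preserve it. To distort your slopes, however, it would have to overlap the downstroke. At this modest intensity on titanium nitride, it should be small and largely confined to the 1 ms flash, while your 400 µV signal arrives several milliseconds later. Measuring the slope after the flash keeps them apart.

You should therefore see use-dependent block, with downstroke velocity at about 90% of its same-rate baseline at 1 Hz and 60% at 2.5 Hz, while vehicle controls stay near 100%. Faster pacing leaves less time for the drug to unbind between beats, so block accumulates.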